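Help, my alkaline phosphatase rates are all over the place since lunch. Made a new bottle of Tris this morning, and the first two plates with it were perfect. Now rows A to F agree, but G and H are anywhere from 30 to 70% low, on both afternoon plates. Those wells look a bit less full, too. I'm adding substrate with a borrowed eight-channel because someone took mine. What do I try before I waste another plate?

It's almost certainly the borrowed pipette underdelivering on the two channels serving G and H. Low volumes in the same rows on both plates point straight at it, and your Tris is cleared by the good morning plates and rows A to F.

Most likely those two tips aren't sealing, either because your tips don't suit that pipette or because one end isn't seating fully. Load fresh tips, ideally the ones its owner uses, with even pressure, and push the last two on by hand. Draw up water at your usual volume, compare the levels, and hold it upright for 20 seconds. Low or dripping tips mean a leak. If reseating doesn't cure it, look for damaged O-rings or loose cones, which the owner will need to get fixed.

If the water levels are even, check your reservoir. With little substrate left, or the pipette tilted, the end tips can suck air. Keep the reservoir level and generously filled, and watch all eight tips as you aspirate.

To confirm, dispense water or spent yellow reaction mix into a few columns of an old plate, then turn the pipette round and do a few more. If the short wells move to A and B, it's those channels. For numbers, read the yellow mix at 405 nm, or weigh single deliveries from the suspect channels (100 µL of water is 100 mg). I'd want all eight within about 3% before running samples.

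If it still fails and you can't reclaim yours, fit only the six good tips and use rows A to F. You can also fill G and H with a single-channel, which is fine for kinetic reads if the traces are still linear. For a stopped assay, stagger the stop to match.

Discard G and H from both afternoon plates rather than correcting them, since the volumes are unknown. Rows A to F should be usable, provided the blanks and standards they rely on weren't in those bottom rows.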